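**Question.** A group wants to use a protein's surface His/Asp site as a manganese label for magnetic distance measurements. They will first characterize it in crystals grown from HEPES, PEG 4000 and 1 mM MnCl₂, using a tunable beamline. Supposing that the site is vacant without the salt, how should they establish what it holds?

**Model answer.** A weak binder is being offered a site that other species can also use. In such cases, a trace competitor may take much of the space, even when filling depends on the addition. Here unadded zinc could outnumber manganese, probably through tighter binding. Since Zn²⁺ is diamagnetic, the group would overestimate their labelling.

Finding manganese at its own edge cannot exclude this, so they must test the competitors' edges too. They should list candidates by X-ray emission at about 12 keV, with and without the salt. On one crystal, they should then collect low-dose anomalous data across the manganese edge (6.50 and 6.60 keV), the zinc edge (9.60 and 9.70 keV) and that of any other candidate, normalizing site peaks to sulfur. The site can be assigned to manganese alone only if adequate data show no competing jump.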